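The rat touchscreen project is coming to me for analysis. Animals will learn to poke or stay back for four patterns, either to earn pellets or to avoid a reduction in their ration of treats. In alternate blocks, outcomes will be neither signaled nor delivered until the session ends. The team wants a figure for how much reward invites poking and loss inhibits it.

These accuracies will come from choices made with and without immediate feedback. In healthy young adult humans learning faces, this Pavlovian bias is about 40% larger in alternating no-feedback blocks. Rats may differ, but any similar shift would disappear into my average.

For each block type, I'll compute (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) and plot all four accuracies. Before considering pooling, I'll drop the first feedback block, with its early guessing, and compare unsignaled blocks with the mean of their two feedback neighbors. My default report will contain two scores per rat.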